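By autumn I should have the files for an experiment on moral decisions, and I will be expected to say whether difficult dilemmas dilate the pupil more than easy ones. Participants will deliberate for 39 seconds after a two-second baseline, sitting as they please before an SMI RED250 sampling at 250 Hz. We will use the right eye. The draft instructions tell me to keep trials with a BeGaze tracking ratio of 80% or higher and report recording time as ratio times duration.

What catches my attention is the pairing of an unsupported head with BeGaze's own tracking ratio. On a RED250 used that way, long absences of pupil data are filed as blinks, which the ratio does not hold against the trial. Many trials pass in that state. One can score almost 100% while lacking about a third of one eye's signal, so I could claim 39 seconds and possess about 26. The typical deficit isn't established, which also rules out applying a fixed correction.

I need an actual count for each deliberation and each baseline, and that matters more than any cutoff I choose.

First, I'll export timestamps, right-eye diameters and event labels, untouched by smoothing or interpolation. I'll call a sample valid if its diameter is above zero and it isn't tagged as a blink. Valid samples over 9,750 will give deliberation coverage, and valid samples over 500 will give baseline coverage. I'll extract the longest blink from both periods.

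Next, I'll compare those figures with the ratio. If everyday blinks, a few tenths of a second each, explain the difference, the drafted screen and routine blink removal will do.

If I see big deficits or blinks that run for seconds, I'll adopt a workable set of extra rules. Following the 80% screen, any trial with a blink beyond 5,000 ms goes. So does any whose baseline has fewer than 200 valid samples or a blink beyond 500 ms. I'll look at the survivors' coverage too, since a run of shorter gaps can empty a trial. Then I'll clear out zeros and blink samples, with 100 ms of padding at each end of a blink.

I should warn the team now that these rules can remove upward of a third of the trials the ratio accepts. I'm rewriting the instructions to report exclusions by rule and to give recording time as retained samples divided by 250.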